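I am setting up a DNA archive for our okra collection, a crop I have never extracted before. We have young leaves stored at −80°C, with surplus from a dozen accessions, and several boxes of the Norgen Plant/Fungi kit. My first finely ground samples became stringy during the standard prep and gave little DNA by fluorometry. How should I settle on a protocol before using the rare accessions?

Compare room-temperature lysis with the standard 65°C step on your surplus leaves. With this CTAB kit, several eudicot crops yield more without heat, possibly because heating dissolves mucilage that obstructs DNA binding. Okra is therefore a good candidate, but neither the mechanism nor a benefit in okra is established.

Split about ten frozen powders into equal masses of no more than 100 mg. Incubate one portion at about 25°C and its partner at 65°C, both for ten minutes, keeping everything else identical. Measure yields by fluorometry and calculate:

Fold change = exp(mean(ln(unheated yield / heated yield))).

Apply a Wilcoxon signed-rank test to the pairs. Do not economize by running only five, since that cannot reach two-sided significance at 0.05. If the collection includes wild relatives, analyze each species separately, because pooling can conceal opposite responses.

Adopt unheated lysis if the fold change is convincingly above one, the gel shows intact high-molecular-weight DNA, and A260/A230 is at least as good, ideally 2.0–2.2.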